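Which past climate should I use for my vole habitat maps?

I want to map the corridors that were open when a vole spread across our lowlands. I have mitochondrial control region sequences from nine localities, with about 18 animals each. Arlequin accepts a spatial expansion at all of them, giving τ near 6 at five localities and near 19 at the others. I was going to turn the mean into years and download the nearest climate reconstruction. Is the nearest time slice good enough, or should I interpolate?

**Best answer**

Plot the pairwise differences for each locality with its fitted curve, then pool localities with no major barrier between them. Look for peaks near 6 and 19 that recur within localities. Arlequin fits just one nonzero peak and can pass while ignoring another, so voles sharing one history can give either value. Your mean could select a climate in which no expansion happened.

If both peaks recur, simulate one and two expansions in SPLATCHE, which may need modifying for two. Fill a grid, then seed an empty one with about 50 founders, taking times from your peaks and matching your sample sizes. Compare your curves with the mean, 95% envelope and individual runs from 1,000 replicates per scenario.

Date each supported peak as mode × g/(2μL), using generation time in years, mutation rate per site per generation and sequence length. Choose climate slices spanning each event's range across localities and plausible rates.

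Keep the corridors provisional, since this dating approach has had little validation. Secondary contact can produce similar peaks, so map haplotype clusters and check nuclear markers.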